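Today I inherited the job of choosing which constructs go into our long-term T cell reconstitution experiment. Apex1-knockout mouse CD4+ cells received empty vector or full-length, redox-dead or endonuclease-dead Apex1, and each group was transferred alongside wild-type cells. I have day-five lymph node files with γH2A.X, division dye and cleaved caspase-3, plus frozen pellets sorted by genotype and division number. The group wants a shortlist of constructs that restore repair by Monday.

A quick ranking by lowest γH2A.X could put empty vector and the endonuclease-dead protein at the top, and we would spend months following cells that cannot repair. Healthy proliferating T cells are bright for this marker. Apex1 loss tends to dim them while abasic sites build up, plausibly through less cutting, less cycling and more death.

I should therefore treat the stain as a sign of replication and repair activity. First I will divide each test population's intensity by that of its wild-type partner in the same mouse. Empty vector should fall below one. I need to see that in our files, because not every lab gets the same result. Rescue should move the ratio upward, although that is my inference.

The shortlist will rest on direct evidence. I will run the aldehyde-reactive probe assay on the pellets, concentrating on cells past their second division, then examine dye dilution and caspase staining. A construct qualifies if it clears lesions and restores division, with less apoptosis as support. I expect full-length and redox-dead Apex1 to qualify, and endonuclease-dead Apex1 to fail.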